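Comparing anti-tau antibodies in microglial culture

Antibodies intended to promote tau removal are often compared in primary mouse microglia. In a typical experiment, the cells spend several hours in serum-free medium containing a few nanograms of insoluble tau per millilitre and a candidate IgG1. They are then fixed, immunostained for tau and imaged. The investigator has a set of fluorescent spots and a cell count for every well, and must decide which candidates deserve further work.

The natural first move is to choose the antibody that gives the brightest cells. However, cells digest tau while they ingest it, and the stain records only the balance. An IgG1 that engages Fcγ receptors promotes lysosomal clearance and can leave roughly half the control signal. Without engagement, complexes apparently still enter but are cleared poorly, and the signal can double. Brightness can therefore select the worst clearers, and the appropriate score is tau lowering.

Begin with a time course, and choose an endpoint at which control tau is well above background. Even an early endpoint may include degradation. Premix tau, for exposure at about 6 ng/ml, with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells. After exposure, stain with a non-mouse antibody against a distant epitope.

Define S as above-background tau spot area per viable cell. Calculate R = S(candidate)/S(isotype) within each preparation, and rank by 1 − R across doses and three preparations.

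Because blocked entry and masked detection also reduce staining, each hit needs three checks. First, use an effectorless variant, or apply anti-CD16/CD32 from 1.5 hours beforehand, titrated up to about 3 µg/ml. A rebound with unchanged variable domains argues against masking. Second, titrate bafilomycin A1 or chloroquine from one hour beforehand, with and without antibody. Rescue implicates lysosomes, but basal degradation is inhibited too, so it neither isolates the antibody's contribution nor measures uptake cleanly. Third, confirm delivery to acidic compartments with pHrodo-labelled antibody, including wells without tau because free antibody is also internalised. Where uptake itself matters, measure tau loss from the medium.

The evidence covers few antibodies in one culture system, and IgG2 antibodies in BV2 cells can raise cellular tau. Use these checks to establish the direction whenever cells, isotype, tau dose or detection change. Epitope loss proves neither complete degradation nor benefit in vivo.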